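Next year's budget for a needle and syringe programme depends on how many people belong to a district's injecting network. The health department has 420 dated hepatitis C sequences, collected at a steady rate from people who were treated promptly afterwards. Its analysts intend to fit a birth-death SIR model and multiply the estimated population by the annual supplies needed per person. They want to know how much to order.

The usual fit, BEAST2 v2.1.3 with default priors, can overstate population N, and hence the order, about fivefold, while understating per-pair transmission β about tenfold.

Each early case infects others at roughly βN, so growth alone cannot separate the two. As susceptible people run short, branching slows, leaving information in the tree's shape. Approximate Bayesian computation can extract it.

Root and date a bifurcating maximum-likelihood tree. For each proposal, generate ten trees randomly thinned to 420 tips. Ladderize all trees and divide branches by their tree's mean length.

Shared shape accumulates recursively, giving the kernel K = ΣΔ over between-tree internal node pairs, with Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright). Here d² sums squared child-branch differences, and Δ vanishes for tips or unlike child configurations. Let k be the mean of K(A,B)/√[K(A,A)K(B,B)].

Under flat priors and symmetric moves, accept with probability min(1, exp[2(k_new − k_old)/τ]), cooling as τ = 0.01 + 0.01·exp(−0.0025t) over 10,000 steps.

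Budget from the resulting range for N, leaving removal and sampling rates to BEAST2. Because the evidence is thin and labs disagree, verify both methods on matching simulated alignments before ordering.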